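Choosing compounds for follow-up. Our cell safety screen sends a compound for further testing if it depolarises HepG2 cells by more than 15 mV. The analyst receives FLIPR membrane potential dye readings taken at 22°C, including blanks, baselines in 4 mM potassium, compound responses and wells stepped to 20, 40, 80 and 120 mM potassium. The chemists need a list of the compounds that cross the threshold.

These signals arise as depolarised cells take up anionic dye, so the list depends on its sensitivity.

1. Plot ln(F/F0), using blank-corrected signal over baseline, against ln(K/4) above 10 mM, allowing an intercept. This Nernst fit avoids assumed permeabilities, which can hide hits.
2. Compare the slope, |z|, with 0.7, a provisional single-cell benchmark. Values reaching 1 suggest understated responses.
3. If it falls well under 0.6, withhold the list until checked electrically. K⁺ may not dominate the potential, and responses inflated twofold or more would flag harmless compounds.
4. Once satisfied, apply the cutoff to ΔV = (25.4 mV/|z|) × ln(F/F0).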